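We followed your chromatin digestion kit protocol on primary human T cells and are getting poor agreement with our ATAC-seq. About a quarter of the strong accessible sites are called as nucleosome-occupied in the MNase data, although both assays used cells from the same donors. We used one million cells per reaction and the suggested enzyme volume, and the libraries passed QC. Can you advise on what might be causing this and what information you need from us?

The likeliest cause is light digestion, which preserves fragile nucleosomes and other protein complexes at accessible sites. These regions are released first, so they can look highly occupied even in a good library. Some overlap is also real, since ATAC peaks often include flanking nucleosomes and a site may be open in only some cells.

First, check the analysis using your existing data. Keep 140 to 180 bp fragments and plot their midpoints around ATAC summits. A central dip between two peaks means the calls reflect flanking nucleosomes, so score only the central 100 bp. If the central signal is mostly fragments under 120 bp, exclude those from nucleosome calling.

In light native digests, bound CTCF or REST sites can also yield fragments of about 122 to 137 bp that get called as nucleosomes. This varies between protocols, so plot length against position at those motifs. If you see that central cluster, profile their flanking nucleosomes with 162 to 188 bp fragments, and use H3 ChIP to test the centre.

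If the signal persists, digest one million cells each with 0.25, 1, 2 and 4 times the suggested enzyme, keeping the time fixed. Run qPCR on a few discordant sites against a stable nucleosome. Protection that falls with dose indicates fragile particles, and about 80% mononucleosomes is a good target for repeat libraries. Stable protection points to a mixed population, so try sorted subsets with matched activation.

Please send us the kit lot, digestion conditions, pre-library traces, insert size distributions, read depth, caller settings and a few browser examples. Please also tell us whether the cells for each assay were fresh, frozen, fixed or stimulated, and their viability.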